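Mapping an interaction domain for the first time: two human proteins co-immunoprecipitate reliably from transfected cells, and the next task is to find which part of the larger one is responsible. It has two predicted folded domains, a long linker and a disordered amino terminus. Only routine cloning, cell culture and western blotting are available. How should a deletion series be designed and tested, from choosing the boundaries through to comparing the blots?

Start with deletions and complementary fragments, so you can show that a region is both necessary and sufficient.

1. Choose boundaries using AlphaFold and an ortholog alignment. Cut in poorly conserved, disordered stretches, leaving five to ten residues beyond each domain.

2. Assuming the order is N terminus, domain A, linker, domain B, make full-length, deletions of each of the four regions, and each region alone. Bridge internal deletions with a short flexible spacer.

3. Keep the tag at the end that already works, and sequence everything. GFP throughout is useful because it makes small fragments easier to express and blot.

4. Test expression in HEK293T cells, adjusting DNA to get similar levels and topping up with empty vector.

5. Co-transfect with the partner, including full-length and tag-only controls. Lyse at 24 to 48 hours in your established buffer, save 5% as input, and immunoprecipitate the fragments for one to two hours.

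6. Blot inputs and IPs for both proteins on a gradient gel. Using unsaturated exposures, compare partner recovered per captured fragment with full-length across three experiments. Correct for partner input too, since constructs can change its level.

Trust a region most when deleting it abolishes binding and it binds alone. A negative fragment may simply be misfolded, mislocalized or degraded during the IP. If one is strong in the input but fades from both beads and unbound fraction, try adding 20 µg/mL MG132 to all lysates, since standard cocktails barely inhibit the proteasome. If nothing binds alone, test adjacent regions together. Then narrow the site with smaller deletions in disordered sequence or surface substitutions in a folded domain.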